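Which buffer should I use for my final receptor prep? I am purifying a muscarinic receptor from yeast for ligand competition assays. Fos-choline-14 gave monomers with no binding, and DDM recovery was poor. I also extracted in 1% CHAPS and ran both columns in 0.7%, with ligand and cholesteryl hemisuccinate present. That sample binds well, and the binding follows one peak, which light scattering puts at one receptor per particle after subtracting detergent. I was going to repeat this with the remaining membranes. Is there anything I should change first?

Your CHAPS conditions are fine, so go ahead. The deciding detail is that the peak carrying the activity contains one receptor per particle.

CHAPS causes trouble with some receptors, such as MT1, for which it preserves binding but leaves oligomers. When no other detergent delivers active monomers either, it makes sense to let Fos-choline-14 supply the micelles and add just 0.1% CHAPS, never more than the weight of Fos-choline-14. Your mass measurement shows that you have no such oligomers to break up. Also, CHAPS is your only source of micelles, so it needs to stay above its critical micelle concentration of around 0.5%.

Here is how I would run it.

1. Thaw the remaining membranes and dilute them exactly as you did for the small batch, with the same salt, ligand, sterol and protease inhibitors.
2. Solubilize in 1% CHAPS for your established time, then remove insoluble material with a 45-minute spin at 100,000 × g.
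3. Capture the receptor on enough resin for the larger load, and use 0.7% CHAPS for washing and elution.
4. Perform gel filtration in 0.7% CHAPS. Keep the center of the peak and leave out any leading shoulder.
5. Repeat the light scattering at the final protein concentration, because a more concentrated sample may associate differently.
6. Exchange away the unlabeled ligand and obtain a saturation curve. The apparent active fraction equals Bmax (pmol/mg) × mass (kDa) / 1,000,000. Use the measured concentration of binding sites to set up your assays, since some monomers may be inactive.
7. Test a few reference compounds against their known affinities in mammalian membranes before starting on unknowns.

If you intend to freeze the stock, thaw one aliquot and recheck its size and binding first. Provided those hold up, you have no reason to introduce a second detergent.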